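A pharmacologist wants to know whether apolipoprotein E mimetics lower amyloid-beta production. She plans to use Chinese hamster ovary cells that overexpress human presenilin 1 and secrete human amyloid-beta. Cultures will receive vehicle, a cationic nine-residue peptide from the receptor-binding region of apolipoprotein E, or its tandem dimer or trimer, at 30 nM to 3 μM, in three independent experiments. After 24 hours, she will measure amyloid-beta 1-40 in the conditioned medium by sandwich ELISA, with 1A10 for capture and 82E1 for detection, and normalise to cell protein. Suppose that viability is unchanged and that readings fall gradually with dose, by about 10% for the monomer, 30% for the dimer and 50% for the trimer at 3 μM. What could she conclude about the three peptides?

Residual peptide enters the ELISA in large excess over amyloid-beta, so masking deserves a thought. To explain the trimer result, it would have to hide half the analyte despite competition from high-affinity antibodies. However, 1A10 and 82E1 recognise the two ends of amyloid-beta, whereas apolipoprotein E associates mainly with its middle, and free peptide is normally washed away before detection. Interference that large seems unlikely. Adding 3 μM trimer to harvested vehicle medium would check it cheaply.

Cationic peptides also stick to plastic, but that would mainly reduce the delivered dose and understate potency. Their binding to cell surfaces and lipoprotein receptors could encourage amyloid-beta uptake, which matters for wording, because medium at 24 hours reflects both release and removal. Unchanged viability and protein normalisation make cell loss a poor explanation.

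She could conclude that the peptides lower secreted amyloid-beta 1-40 dose-dependently without evident toxicity, ranking trimer above dimer above monomer at equal molarity. The monomer's 10% may be indistinguishable from vehicle, and the trimer supplies three times as many repeats per mole. The result is consistent with reduced production, and measuring amyloid precursor protein cleavage products would establish whether that is the mechanism.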